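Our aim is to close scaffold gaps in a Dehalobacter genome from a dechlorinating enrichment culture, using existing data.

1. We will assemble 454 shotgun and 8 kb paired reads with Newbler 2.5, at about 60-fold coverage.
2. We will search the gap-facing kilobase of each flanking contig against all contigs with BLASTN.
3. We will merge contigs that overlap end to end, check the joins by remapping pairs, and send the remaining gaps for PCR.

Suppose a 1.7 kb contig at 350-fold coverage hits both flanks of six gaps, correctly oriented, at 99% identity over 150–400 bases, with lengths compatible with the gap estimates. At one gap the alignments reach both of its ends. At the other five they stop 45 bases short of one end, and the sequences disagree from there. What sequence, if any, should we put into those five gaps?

Coverage of 350 against a background of 60 suggests about six copies, which matches the six gaps. At 1.7 kb, this looks to me like an insertion sequence or similar repeat that Newbler collapsed into one contig. It could in principle come from a more abundant member of the culture, but correctly oriented matches on both sides of six Dehalobacter gaps, with compatible spacing, make that very unlikely.

The question is then who owns the last 45 bases. At one gap, the whole contig agrees with the flanks, so those bases are supported there. At the other five, agreement ends at the same position. I would expect exactly that if the shared repeat ends at that position and the assembler carried on a little way into sequence belonging to just one copy. The extra bases could be that copy's neighboring DNA or a variant end, and the choice of fill is the same either way.

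I considered poor sequence at the contig tips, but 454 homopolymer errors mostly cause small indels, and would hardly make five separate flanks diverge at one coordinate. Moreover, the tips are the parts that match. Each affected flank runs from its own sequence across the point of disagreement and at least 150 bases into the repeat, so the junction has already been assembled. Only the repeat's interior is missing. Estimates from 8 kb pairs are too loose to judge 45 bases, but together with the coverage they argue against additional tandem copies.

This exposes a flaw in step 3. Requiring overlaps to reach the contig ends would send five resolvable gaps to PCR, while forcing in the whole contig would put 45 unsupported bases at each site.

I would close all five with the repeat contig trimmed of those 45 bases, merging through the matching overlaps and keeping each flank's own sequence wherever it exists. The sixth gap gets the full contig. I am confident of that structure, but less so of every internal base, since the contig is a consensus of copies that may differ slightly. During the planned remapping, I would therefore correct each fill using reads whose mates anchor uniquely beside that gap.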